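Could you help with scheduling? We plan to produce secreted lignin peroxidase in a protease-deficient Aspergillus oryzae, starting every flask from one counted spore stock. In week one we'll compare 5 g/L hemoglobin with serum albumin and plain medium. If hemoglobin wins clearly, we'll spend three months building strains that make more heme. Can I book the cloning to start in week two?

Uneven inocula often spoil fungal comparisons, but your counted stock takes care of that. I'm more concerned that three months hang on an additive that changes several things at once. The load that comes with a treatment can produce a response, which is then pinned on the property you chose it for. Silencing hairpins in fly neurons are a good example: they can activate the energy sensor AMPK with no target at all, possibly just by occupying the silencing machinery.

Your load is several grams of protein per litre. If that is what helps, and albumin imitates it badly, you'll diagnose a heme shortage and build the wrong strains.

This can happen with manganese peroxidase in Aspergillus niger, even with the protease regulator prtT deleted. Soy protein or skim milk can match hemoglobin, albumin falls far short, and hemin may be ineffective. Results differ among groups, and for your host and enzyme it's only a suspicion.

So widen week one before booking anything. Add 5 g/L soy and 7.5 g/L skim milk from autoclaved stocks, with hemoglobin at equivalent protein doses. Test freshly made hemin with and without soy, and assay daily for four days. Start the heme cloning only if hemin helps. If protein alone matches hemoglobin, reserve those months for proteolysis and secretion.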